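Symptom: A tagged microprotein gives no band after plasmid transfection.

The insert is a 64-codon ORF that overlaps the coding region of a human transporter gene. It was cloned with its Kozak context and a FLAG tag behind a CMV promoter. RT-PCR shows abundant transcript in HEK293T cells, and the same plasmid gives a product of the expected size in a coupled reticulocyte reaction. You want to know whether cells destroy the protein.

Test the native leader before blaming degradation. Start-codon recognition can depend on sequence far upstream of the Kozak motif, so ribosomes may scan past a trimmed ORF. Restoring that sequence can help enough to outweigh the upstream AUGs it brings. The reticulocyte result does not exclude this, because extracts can favor a construct that fails in cells.

1. Build two companions to your plasmid. Give one all native sequence from the relevant transcript's 5′ end, and give the other that leader with its upstream AUGs mutated. Use the intact leader to study regulation, and try the mutated one for yield, since upstream AUGs still repress within a given leader.

2. Compare protein and mRNA from all three in cells, using your intended delivery method. An advantage seen with plasmids can shrink with transfected mRNA and reverse in extracts. Keep the reticulocyte product as a size marker.

3. Check for skipping by tagging the product of a downstream AUG in another frame. Less microprotein and more downstream product, at similar mRNA levels, indicate a missed start. Keep the 3′ sequences identical, because a downstream extension can itself alter expression.

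4. Examine the AUG-free version. If it expresses, reinitiation is not required, although the natural transcript may use it.

5. Distinguish sequence from length with an unrelated, AUG-free leader of matched length and GC content. Measure yield as well as skipping, since one can improve without the other. Then shorten the native leader progressively from its 5′ end.

6. Mutate the microprotein's own start codon and confirm that any recovered band disappears.

The evidence for this effect is narrow, and its mechanism is unknown. Many small ORFs express well alone, so let your own comparison establish whether the leader helps and by how much.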